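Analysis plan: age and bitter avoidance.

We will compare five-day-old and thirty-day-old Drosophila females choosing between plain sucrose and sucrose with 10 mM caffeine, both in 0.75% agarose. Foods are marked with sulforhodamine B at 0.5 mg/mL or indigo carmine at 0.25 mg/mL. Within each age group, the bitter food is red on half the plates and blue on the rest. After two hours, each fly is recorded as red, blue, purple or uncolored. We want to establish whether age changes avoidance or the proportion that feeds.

Both dye assignments will be analyzed and averaged. Such averaging misleads when a compound makes one dye hard to see, as papaverine does to indigo carmine. In that case, meals of blue test food go unnoticed, which inflates avoidance and lowers apparent participation, so the compound must always go in the red food. Our compound is caffeine, for which this effect was not reported, and neither food contains papaverine. The ordinary swap is therefore appropriate, and it has the advantage of canceling dye preference.

1. We will tabulate the four color counts for each plate, along with age and dye assignment. The plate is the unit of replication.
2. Participation will be calculated as (red + blue + purple)/all flies. It will be reported for every plate.
3. Plates with participation below 50% will be left out of the preference analysis. We will state how many were excluded in each group.
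4. Where caffeine is red, the preference index will be (red − blue)/(red + blue + purple). Where caffeine is blue, it will be (blue − red)/(red + blue + purple). Negative values then mean caffeine avoidance on all plates.
5. For each age, we will find the mean index under each assignment and average those two means. Giving them equal weight keeps the colors balanced even if exclusions leave unequal numbers of plates.
6. We will estimate the age difference in preference with a linear model of the plate indices, using age and dye assignment as factors, and report its 95% confidence interval.
7. We will compare participation between ages separately, including the plates that fell below the cutoff, so that poor feeding remains visible as an outcome.

Uncolored flies will be treated as having no detectable intake, and no adjustment for dye loss will be made.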